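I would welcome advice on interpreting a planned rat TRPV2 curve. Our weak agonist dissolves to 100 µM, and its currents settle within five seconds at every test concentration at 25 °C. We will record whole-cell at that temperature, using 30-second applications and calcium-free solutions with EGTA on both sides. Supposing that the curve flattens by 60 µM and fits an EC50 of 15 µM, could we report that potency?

Calcium-dependent desensitization is the familiar objection, but your solutions take care of it. Timed exposures to a feeble stimulus raise another question, because a response interrupted on its way up is recorded too low. With a weak cannabinoid, this channel can still be responding incompletely after minutes at room temperature, even when sensitized. Such curves call for one agonist-free priming ramp to about 60 °C, followed by recording at a subthreshold 42 °C.

That error requires the rise to outlast the application, however. Your currents finish in five seconds and you allow thirty, so every point is already at steady state.

Go ahead at 25 °C without heating. Subtract the baseline, fit the plateau currents to the Hill equation, and, if the curve comes out as you describe, report 15 µM as the apparent EC50 under your recording conditions.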